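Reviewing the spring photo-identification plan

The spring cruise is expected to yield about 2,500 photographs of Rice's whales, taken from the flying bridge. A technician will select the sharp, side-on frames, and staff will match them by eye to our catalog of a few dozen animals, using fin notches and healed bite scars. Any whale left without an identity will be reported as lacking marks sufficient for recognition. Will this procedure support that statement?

It will not. Healed cookiecutter shark bites leave depressions that can stand out in oblique views, and they are often the main way to recognize a whale with a plain fin. The side-on rule could remove the very frames that show an animal is marked. Use this procedure instead.

1. Retain every frame with a readable fin or body feature, regardless of angle or distance. This step matters most, because matchers cannot use evidence they never see. Reject frames too far off, blurred, or incomplete to show detail.

2. Grade the quality of each image. Add focus (1 excellent, 4 moderate, 9 poor) to contrast (1 ideal, 3 reasonable, 9 poor). This describes the photograph independently of the whale's position.

3. Record a second grade if the fin appears. To the first sum, add angle (1 perpendicular, 2 slight, 9 oblique) and fin visibility (1 complete, 8 obstructed). Either grade is poor at 12 or more.

4. Inspect the marks before rejecting anything. Neither grade directly measures scar readability, and an otherwise perfect oblique frame scores 12 for the fin.

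5. Catalog each whale's best views from both sides and several angles, so that later photographs have something comparable to match.

6. Confirm matches only with two examiners in agreement and one conspicuous feature. Require multiple body marks if the fin is non-distinctive. These requirements guard against false matches.

7. Compare views before changing how the crew shoots, since useful oblique frames may simply be closer or better lit. From unscreened surfacings, pair broadside and oblique frames of the same scars at similar distance and focus. Have two examiners unaware of the hypothesis score readability in shuffled order. Seek oblique views if they score higher, simply keep them if they tie, and use them to fill gaps if they score lower.

8. Report the remaining whales as unidentified from the available photographs, because failure to identify an animal does not show that it is unmarked.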